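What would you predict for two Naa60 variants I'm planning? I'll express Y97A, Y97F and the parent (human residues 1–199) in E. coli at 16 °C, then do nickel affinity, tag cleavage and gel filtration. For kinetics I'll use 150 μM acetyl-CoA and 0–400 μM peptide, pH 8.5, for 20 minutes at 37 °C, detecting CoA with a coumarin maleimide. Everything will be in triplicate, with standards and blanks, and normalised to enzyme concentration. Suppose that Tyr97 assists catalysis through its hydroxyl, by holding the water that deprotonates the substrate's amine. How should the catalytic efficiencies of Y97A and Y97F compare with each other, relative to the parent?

The maleimide reports one CoA for each acetyl transfer, so initial rates across your peptide series give kcat/Km for each enzyme. Now, what does each substitution remove? Phenylalanine keeps the ring and loses the hydroxyl, while alanine loses both. If the hydroxyl is what holds the catalytic water, neither variant can do that job, and keeping the ring shouldn't rescue activity.

Could misfolding give the same loss? It would have to affect Y97F too, and removing a single oxygen rarely unfolds a protein. You're also expressing cold, removing aggregates by gel filtration and normalising to the purified enzyme, so poor folding would mostly show up as low yield or a shifted peak. I don't see it changing the prediction.

I'd expect both variants to be far less efficient than the parent, and broadly similar to each other, with much of the loss in kcat. Y97A may come out somewhat lower if the ring also helps position the peptide, but Y97F should already show most of the drop.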